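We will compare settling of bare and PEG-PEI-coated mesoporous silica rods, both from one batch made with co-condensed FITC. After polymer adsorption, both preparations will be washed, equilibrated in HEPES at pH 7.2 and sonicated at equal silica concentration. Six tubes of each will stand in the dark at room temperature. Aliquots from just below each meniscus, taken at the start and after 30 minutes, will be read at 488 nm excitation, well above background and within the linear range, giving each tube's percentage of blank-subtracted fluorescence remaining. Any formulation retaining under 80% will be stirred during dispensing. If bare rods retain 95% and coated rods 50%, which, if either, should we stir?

Your readout depends on fluorescence tracking the amount of silica near the surface. Fluorescein is sensitive to its surroundings, and PEI can shift the local pH enough to make coated and bare rods differ in brightness. However, each tube is compared with its own starting value, so a constant difference cancels. To mimic your result, the coated rods would have to dim by half during the test, which is implausible after equilibration in buffer. Darkness and separate aliquots dispose of bleaching, and your readings are linear and well above background.

Dye release could work the other way, since mesoporous silica slowly dissolves and free fluorescein would stay behind as rods settled. But for a true retention below 80% to read as 95%, about three quarters of the signal would have to come from free dye. With covalently incorporated FITC, washed particles and only half an hour at room temperature and near-neutral pH, that is far more release than you should expect. Any release from the coated rods would tend to make their settling look milder than it is.

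The settling distances also make sense. Taking an illustrative effective diameter of 300 nm, a single water-filled rod falls only about 0.05 mm in 30 minutes, whereas clusters a few micrometres across can fall millimetres and clear the sampling zone. Although PEG-PEI is often added to stabilize particles, it can produce such clusters through bridging or charge neutralization. You don't need to establish the mechanism to know that the top of the suspension is being depleted. With six tubes each, pipetting scatter of a few percent won't close margins of 15 and 30 points from your cutoff.

There is little risk that either formulation has been misclassified. Stir the coated rods during dispensing, and dispense the bare rods as usual.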